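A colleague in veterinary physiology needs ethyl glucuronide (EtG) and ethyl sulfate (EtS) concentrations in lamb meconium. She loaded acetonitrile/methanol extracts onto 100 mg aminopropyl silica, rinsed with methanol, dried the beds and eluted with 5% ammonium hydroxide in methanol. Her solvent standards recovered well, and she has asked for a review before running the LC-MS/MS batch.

Concentrations from these eluates could be distorted by matrix, because methanolic ammonia can release interferences alongside both analytes. She should load fresh extracts, rinse and dry, then collect EtS in 5:95 ammonium hydroxide (25% stock)/acetonitrile, which should leave EtG and interferences behind. Next, she should wash interferences away with 1% formic acid in methanol, rinse with methanol, dry, and collect EtG separately with 3% formic acid in methanol. Each portion is 1 mL. This sequence comes from human meconium, so she must check every fraction from spiked lamb material, weakening the wash if EtG escapes.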